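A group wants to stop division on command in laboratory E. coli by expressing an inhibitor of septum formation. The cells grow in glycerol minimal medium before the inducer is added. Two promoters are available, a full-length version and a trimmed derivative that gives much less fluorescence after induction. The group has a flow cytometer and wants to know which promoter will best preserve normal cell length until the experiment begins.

Steady fluorescence is F = A + cnp/(g + d), where A is autofluorescence, c brightness, n copy number, p production per copy, g growth rate and d degradation rate.

Uninduced p depends on repression, which trimming can damage, so induced strength cannot predict it. Yeast's weak GALL, for example, leaks more than GAL1 in raffinose.

To expose p, fix n at one and minimize d with a stable reporter. Measure in glycerol medium, since repression depends on conditions. Subtract A using reporter-free cells, divide by the corrected induced full-length signal, and prefer the lower value.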